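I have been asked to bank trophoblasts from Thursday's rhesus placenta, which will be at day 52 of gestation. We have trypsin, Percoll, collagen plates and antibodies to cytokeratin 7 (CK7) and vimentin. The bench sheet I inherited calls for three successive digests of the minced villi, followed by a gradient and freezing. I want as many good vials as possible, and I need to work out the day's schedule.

Stopping at three could leave my best cells in the discarded tissue. Early digests tend to give sparse, poorly attaching cells, many carrying both markers. Later ones can be far richer and roughly twice as pure, with little stroma after Percoll and plating.

I will therefore schedule eight rounds at 37 °C. The first two get 10 minutes each, unshaken, in 0.1% and then 0.2% trypsin. The other six get 30 minutes each, shaken, in 0.2%. Each supernatant gets serum to 10%. Only rounds 4–8 go into my stock. I will pellet, pool and filter those, spin them for 20 minutes on 30%/65% Percoll, wash the interface cells and freeze them in 10% DMSO.

I will also plate gradient-separated samples of both pools and stain at 24 hours. CK7 alone would flatter the early pool, so my score is 100 × (CK7-positive − double-positive cells) / nuclei, with a target of at least 90%. The cutoff rests on limited evidence, so if our trypsin lot is new, I will assess each round separately.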